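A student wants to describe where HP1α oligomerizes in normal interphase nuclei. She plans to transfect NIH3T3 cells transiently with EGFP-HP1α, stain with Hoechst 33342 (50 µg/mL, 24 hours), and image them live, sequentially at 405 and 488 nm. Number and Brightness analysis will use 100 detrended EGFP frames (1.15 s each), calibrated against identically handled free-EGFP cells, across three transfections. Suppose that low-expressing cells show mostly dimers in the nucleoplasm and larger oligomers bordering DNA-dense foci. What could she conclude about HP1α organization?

She could conclude only that EGFP-HP1α shows this brightness pattern in cells heavily exposed to Hoechst. She could not take it as the organization of a normal interphase nucleus.

The deciding question is whether the stain disturbs the chromatin she is measuring. A brief stain at around 0.1–1 µg/mL would usually be a small concern, but she is using at least fifty times that concentration for a whole day. Hoechst 33342 binds the minor groove of AT-rich DNA, and the DNA-dense foci of mouse cells consist largely of AT-rich major satellite repeats. The dye therefore accumulates in the very structures whose borders interest her. At this exposure it can be expected to interfere with topoisomerases, replication and transcription, alter compaction, and cause cell-cycle arrest and probably some cell death. HP1α binding and self-association depend on chromatin state, so the pattern could have been created, exaggerated or weakened.

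Her controls cannot separate these possibilities. Free EGFP calibrates monomer brightness but does not bind chromatin, so it would not reveal a change in HP1α behaviour. Choosing low expressers limits overexpression effects, and three transfections establish repeatability, but every cell has had the same treatment.

She should repeat the measurement without Hoechst, locating foci from EGFP-HP1α itself or adding a brief, dilute stain after acquiring the brightness series. Only a pattern that persists under those conditions could support a description of normal nuclei.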